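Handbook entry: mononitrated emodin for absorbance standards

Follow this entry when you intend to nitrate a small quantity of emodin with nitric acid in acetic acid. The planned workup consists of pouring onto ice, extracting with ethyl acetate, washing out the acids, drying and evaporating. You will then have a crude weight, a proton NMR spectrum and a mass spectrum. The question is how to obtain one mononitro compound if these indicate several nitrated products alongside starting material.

The usual approach is to plan a separation from the first crude spectrum, and its weakness is that it assumes the composition will hold. That assumption fails for emodin treated with oleum, whose di- and trisulfonated products give way to one monosulfonic acid within about three hours when the worked-up crude is stirred in acetonitrile/hexane at room temperature. That change requires sulfonic acid groups that can come off. Nitric acid in acetic acid supplies none, so use the usual approach here.

1. Assign the degree of nitration from the mass spectrum. Each nitro group adds 45 mass units, so the nominal [M−H]⁻ values are 269 for emodin, 314 for a mononitro product and 359 for a dinitro product.

2. Estimate the proportions from resolved NMR signals, dividing each integral by its proton count. Use NMR for this because the compounds need not ionize equally well in the mass spectrometer.

3. Screen eluents by thin-layer chromatography with emodin in a neighbouring lane. The reference identifies the starting material, and the spacing of the other spots shows how demanding the column will be.

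4. Load the column lightly and collect small fractions. Partly nitrated compounds can run close together, especially when they are positional isomers.

5. Pool only the clean fractions and evaporate them with minimal heating, as is prudent for nitroaromatic compounds. Save mixed fractions for a second pass so that their product is not lost.

6. Characterize the isolated compound by proton, carbon and two-dimensional NMR. The mass gives the number of nitro groups but does not locate them.

7. Record the yield and revise the next reaction accordingly. If dinitration consumed much of the emodin, use less nitric acid, a lower temperature or a shorter time to limit the second substitution.

For the batch in hand, begin separating once you have a suitable eluent.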